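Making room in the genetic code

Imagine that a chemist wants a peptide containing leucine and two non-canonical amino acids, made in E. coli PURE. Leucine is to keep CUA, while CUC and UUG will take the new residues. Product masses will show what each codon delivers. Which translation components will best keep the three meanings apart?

Most people would first swap the two broad wobble readers, Leu(UAG) and Leu(UAA), for unmodified transcripts and leave the rest native for efficiency. Even with hyperaccurate mS12 ribosomes, however, the three remaining natives cause extra codon sharing. Cleaner separation comes from replacing all five leucine tRNAs, including the apparently selective ones, and using mS12 ribosomes. Precharge every transcript. Although 5 µM each suits canonical amino acids, this chemist should start at 15 µM each, check the product masses, and raise any outcompeted tRNA toward 30 µM.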